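This entry is for detecting R-loops at a heat-induced gene in budding yeast. At heat-shocked HSP104, the usual assay, S9.6 antibody immunoprecipitation of extracted DNA (DRIP), shows no induced RNA-DNA hybrids, even while detecting hybrids at a constitutive gene. Crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) does show an induced signal.

Hybrids probably form there. They may be too unstable for DRIP, or simply too short or scarce. However, R-ChIP measures enzyme occupancy, and overexpressed RNase H1 might crosslink to heavily transcribed chromatin regardless of hybrids.

Use R-ChIP here, with unshifted and empty-vector controls. Add a tagged hybrid-binding-deficient RNase H1 control, since empty vector cannot reveal nonspecific crosslinking of the enzyme.

1. Keep FLAG-tagged yeast RNase H1 repressed under a tet-off promoter with 5 µg/mL doxycycline, then withdraw the drug for 16 hours.
2. Grow at 25 °C to OD600 0.5–0.6. Add one volume of 49 °C medium and hold at 37 °C for 15 minutes.
3. Fix 20 OD units at culture temperature for 10 minutes with 1% formaldehyde in 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine.
4. Lyse, sonicate and clear at 2,500 × g for five minutes. Save 2% as input, and incubate the rest with 25 µL anti-FLAG agarose overnight at 4 °C.
5. Wash, then elute for 10 minutes at 65 °C in 100 µL of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS.
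6. Treat with 16 µg proteinase K in 250 mM NaCl for one hour at 42 °C, then 30 minutes at 65 °C. Purify the DNA and measure percent input by qPCR.

Look for a rise on induction that exceeds any rise with empty vector or the binding mutant. The overexpressed enzyme can itself weaken R-loop-linked phenotypes, so measure those without it too.

R-ChIP's advantage holds for yeast HSP104 after 15 minutes of heat shock. For other induced genes, stimuli, timings or species, treat a negative DRIP result as inconclusive, and check before switching methods. Run both assays with and without induction, giving DRIP a positive locus and an RNase H-digested control. Keep DRIP if it shows an RNase H-sensitive rise.

DRIP does detect hybrids at the constitutive yeast gene YEF3. By default, keep DRIP for constitutive genes, use controlled R-ChIP for heat-shocked HSP104, and compare both at other induced genes.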